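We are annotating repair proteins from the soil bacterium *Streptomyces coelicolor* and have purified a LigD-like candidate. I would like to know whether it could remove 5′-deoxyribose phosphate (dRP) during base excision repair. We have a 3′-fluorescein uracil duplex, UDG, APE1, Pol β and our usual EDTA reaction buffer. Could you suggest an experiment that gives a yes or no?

An unchanged dRP band can mean either that a protein has no lyase or that it cannot use gapped DNA. UDG and APE1 leave a one-nucleotide gap. Pol β accepts this, but *Bacillus subtilis* LigD needs it filled, which is impossible in EDTA without nucleotide. That requirement is known for just one enzyme, so let a substrate comparison decide for yours.

1. Test the incised duplex in 0.6 mM MnCl₂ without excess EDTA, both alone and with 10 µM templated dNTP or NTP.
2. Make a filled version, which also covers a candidate that cannot synthesise DNA. Anneal two adjacent strands across every template base, giving the 3′-labelled downstream strand an extra, unpaired, 5′-phosphorylated deoxyuridine. Treat with UDG alone, then assay without nucleotides, with and without manganese.
3. Titrate protein around 60 nM for your fluorescent DNA, allowing 30 minutes at 30°C. Reduce on ice with 100 mM fresh NaBH₄ before 20% urea-PAGE.
4. Score release above no-enzyme background, including adenylated and sealed products.

Activity confined to filled DNA supports a filling requirement. Before annotating, confirm that the borohydride-trapped adduct shifts when you remove the protein's affinity tag.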